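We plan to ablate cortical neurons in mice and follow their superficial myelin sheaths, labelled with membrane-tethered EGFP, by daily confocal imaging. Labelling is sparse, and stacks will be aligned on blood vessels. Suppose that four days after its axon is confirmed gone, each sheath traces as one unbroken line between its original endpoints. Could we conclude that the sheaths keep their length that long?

**Best answer:** People will ask whether you are finding the same sheath again, but sparse labelling and daily aligned stacks take care of that.

What made me pause is that you are measuring a damaged structure by its glow. Damage can dim a thing without removing it, and the dark parts then get recorded as lost. Sheaths without axons can turn into bright pieces linked by faint membrane, visible by two-photon imaging, so subtracting confocal gaps probably overstates their loss.

For that to happen, though, some dark stretch has to be scored as missing. Your traces would have signal all the way between the original ends, with nothing subtracted.

So yes, you could. Go ahead with confocal, and report each day's length as a percentage of baseline.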